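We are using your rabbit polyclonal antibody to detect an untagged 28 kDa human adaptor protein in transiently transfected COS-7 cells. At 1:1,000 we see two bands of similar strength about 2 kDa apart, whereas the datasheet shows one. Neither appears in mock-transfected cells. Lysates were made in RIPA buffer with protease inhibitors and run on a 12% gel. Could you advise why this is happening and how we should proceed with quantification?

Both bands are very likely your protein, since neither appears in mock-transfected cells. There are three likely explanations:

1. Phosphorylation is common in adaptors and can cause this shift. Treat about 20 µg of lysate with lambda phosphatase and manganese for 30 minutes at 30°C, alongside a control containing phosphatase inhibitors. Collapse into the lower band confirms it. Use EDTA-free lysis buffer for this test, and add phosphatase inhibitors to routine lysates.
2. Translation may start at two sites. Check the plasmid sequence for an in-frame ATG about 15 to 20 codons downstream of the intended start, or upstream in the vector. Leftover cloning sequence just before the start may favor the downstream ATG. Recloning without that sequence or any upstream ATG, using a Kozak element that preserves the second residue, should resolve it. A construct that deliberately starts at the downstream ATG makes a useful size marker for the lower band.
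3. The protein may be clipped during extraction. If lysing directly in hot SDS sample buffer removes the lower band, use that method.

For total expression, quantify both bands together, within the linear range and normalized to a total protein stain. If they prove to be phosphoforms, you can also report the upper band's fraction, and a 15% gel will help separate them. If they reflect two start sites, correct the construct before functional work, since a shortened form may still bind its partners but be regulated differently.

Should the doublet remain unexplained, run lysate from a human line expressing the protein alongside to see which band matches the endogenous form.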